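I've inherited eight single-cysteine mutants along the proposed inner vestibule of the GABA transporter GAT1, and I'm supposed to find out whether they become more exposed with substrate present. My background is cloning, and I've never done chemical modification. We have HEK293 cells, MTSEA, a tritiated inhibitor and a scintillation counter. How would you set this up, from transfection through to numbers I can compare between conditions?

I'd measure how fast MTSEA inactivates inhibitor binding in permeabilized cells, with and without GABA. First confirm that each mutant binds and that the permeabilized parent construct resists MTSEA, since native cysteines can react.

Although nominally permeant, MTSEA can reach cytoplasmic cysteines poorly, making incomplete modification look like a partial effect. Pilot one mutant first, titrating MTSEA against digitonin from zero to about 50 µg/mL. The dose depends on your cells, so choose the lowest giving maximal inhibition while preserving binding.

- Transfect mutants, parent and empty vector in poly-D-lysine-coated 24-well plates, using about 0.5 µg DNA per well. Assay at 48 hours.
- Wash into HEPES-buffered saline, since medium consumes MTSEA. Preincubate for 5 minutes with or without 1 mM GABA.
- Add digitonin and MTSEA for 5 minutes at room temperature, trying zero and 0.01 to 3 mM MTSEA in triplicate. It hydrolyzes quickly, so dissolve it in cold water just before use.
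- Wash three or four times, because leftover GABA competes for binding.
- Bind the inhibitor to equilibrium near its Kd in sodium buffer, defining nonspecific binding with excess unlabeled inhibitor. Wash cold, lyse in 1% SDS and count.

Express specific binding relative to matching digitonin-treated wells without MTSEA. Fit an exponential decay with a plateau against concentration, then divide the decay constant by 300 seconds to get the rate constant. Trust a partial plateau only if more digitonin doesn't deepen it. Compare rates across three independent transfections. Faster inactivation with GABA suggests greater exposure.

If the signal is weak, use membranes and filtration, without digitonin. Unchanged binding can mean silent modification, which MTSEA-biotin labeling can help reveal.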